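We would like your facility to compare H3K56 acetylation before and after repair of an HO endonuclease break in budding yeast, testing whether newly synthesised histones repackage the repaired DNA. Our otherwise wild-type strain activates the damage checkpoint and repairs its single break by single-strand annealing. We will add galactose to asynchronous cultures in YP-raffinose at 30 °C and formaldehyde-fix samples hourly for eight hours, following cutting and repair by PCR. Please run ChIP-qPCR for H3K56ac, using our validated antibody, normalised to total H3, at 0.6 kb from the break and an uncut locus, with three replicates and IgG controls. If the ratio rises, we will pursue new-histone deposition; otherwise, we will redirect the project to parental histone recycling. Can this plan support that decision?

The antibody is validated, total H3 corrects for nucleosome loss, and PCR establishes when repair occurs. The harder issue is whether a new histone would still be distinguishable when sampled.

New H3 is acetylated on K56 before deposition, but the mark can then be removed by Hst3 and Hst4, which act mainly in G2/M. That is where this break will hold the cells. Checkpoint signalling lowers Hst3, which could protect the mark, but that protection should fade as repair finishes and the checkpoint switches off, just when repackaging is to be measured. With hourly samples and unsynchronised repair, new histones could arrive and lose their acetylation without producing a detectable rise.

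Nor does protection guarantee contrast. Cells passing through S phase deposit K56-acetylated H3 throughout the genome, and may retain it during arrest. Histones already present before repair could therefore carry the same mark as their replacements. The uncut locus reveals this global shift, but cannot recover a local difference that has disappeared. A flat ratio is thus compatible with either extensive new deposition or recycling. Deleting HST3 and HST4 would prevent erasure, but would push background acetylation towards saturation.

The DNA itself also has to survive. Single-strand annealing deletes one repeat and the intervening sequence, so an amplicon 0.6 kb from the break might be absent from the product, depending on the repeat positions.

A local rise would be suggestive, but its absence cannot justify redirecting the project, so the plan does not support the decision as written. I recommend replacing the acetylation readout with an inducible H3 epitope-tag switch, following old and new H3 at the repaired and uncut loci. Hold the cells in G2/M from before the switch and cutting, so that replication cannot deposit the new tag, and confirm that the amplicon is retained in the repair product.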